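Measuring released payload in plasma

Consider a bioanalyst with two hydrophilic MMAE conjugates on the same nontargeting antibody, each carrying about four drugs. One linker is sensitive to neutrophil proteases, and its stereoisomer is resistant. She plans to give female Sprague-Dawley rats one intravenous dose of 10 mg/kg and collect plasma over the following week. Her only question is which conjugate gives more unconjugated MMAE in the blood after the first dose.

The endpoint here is a concentration after the first dose, and that determines how long the experiment needs to run. A single injection can mislead when such conjugates are compared for marrow toxicity. Reticulocytes may be near normal in both groups at one week, although four weekly doses deplete marrow much more with the sensitive linker. This analyst is asking about first-dose exposure, which no later injection can alter.

She should therefore use an ordinary pharmacokinetic design. Both groups are sampled at the same times, with close spacing on the first day and wider spacing through the week. Plasma is chilled and processed promptly, and unconjugated MMAE is quantified by liquid chromatography with tandem mass spectrometry. Measuring total antibody in the same samples shows whether the groups had similar antibody exposure.

She then compares peak MMAE concentrations and areas under the concentration-time curves over the same interval, expecting more with the sensitive linker. One dose answers her question, and she should proceed as planned.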